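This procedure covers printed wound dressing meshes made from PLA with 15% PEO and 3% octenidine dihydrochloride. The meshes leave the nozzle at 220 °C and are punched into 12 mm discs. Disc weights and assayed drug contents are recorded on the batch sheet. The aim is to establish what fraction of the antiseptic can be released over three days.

1. Heat some drug to mimic extrusion and printing. This can leave it active but poorly water-soluble, making the purchased salt a misleading guide.
2. Measure its solubility in 2 wt% Tween 20 at 37 °C. Discs that release almost nothing into water may release nearly everything here.
3. Shake discs in that medium at 37 °C, using volume ≥ 3 × drug load / heated-drug solubility, so saturation cannot cap release.
4. Run water and simulated wound fluid too, because the evidence is slim and surfactant probably overstates wound delivery.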